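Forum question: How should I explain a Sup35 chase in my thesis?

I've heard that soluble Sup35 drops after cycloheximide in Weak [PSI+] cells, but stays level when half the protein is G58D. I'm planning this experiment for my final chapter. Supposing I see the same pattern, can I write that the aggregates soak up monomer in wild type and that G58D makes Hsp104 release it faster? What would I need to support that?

Best answer: You can state the fall and its removal plainly, but both halves of your explanation need softer wording. Continued capture by aggregates is the probable cause of the fall. The G58D pool does hold up because of Hsp104, which points to enhanced disassembly. However, the assay does not measure release directly, and slower capture could contribute.

Here is how to support the chapter.

1. Chase wild type alone with cycloheximide for 1.7 hours. At the start and end, measure soluble Sup35 by gel entry after incubation in 2% SDS at 53°C, and total Sup35 after 100°C. The pattern is known for tetO2-driven expression in 74-D694 diploids, so establish it in your own strains.
2. Inspect the total. If it holds while soluble protein falls, a flat signal is the wrong baseline. If it falls too, check for degradation or sample loss.
3. Chase wild type and the G58D heterozygote carrying the same variant, and calculate R = soluble after / soluble before. Compare the two R values. This is the crucial step, because testing the mutant against 1 could turn a real effect into "no change".
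4. Run a parallel chase with cycloheximide plus guanidine hydrochloride to inhibit Hsp104. A reasonable starting dose is 3 mM, borrowed from other assays. Require the mutant's R to drop below its value with cycloheximide alone.
5. If you also want to discuss curing, count prion-free colonies, since a maintained soluble pool need not mean that aggregates are being cleared.

If your results meet the tests in steps 3 and 4, write: "Soluble Sup35 declined in wild-type cells, probably because aggregates captured monomer faster than they released it. G58D prevented this decline in an Hsp104-dependent manner, providing indirect evidence of enhanced disassembly."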